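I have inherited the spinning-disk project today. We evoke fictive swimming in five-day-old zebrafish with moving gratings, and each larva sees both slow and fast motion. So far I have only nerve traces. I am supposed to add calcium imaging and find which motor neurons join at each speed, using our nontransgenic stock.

My instinct is to uncover the nerves, but that could sever the likely uptake route, whichever microscope I use. I'll anesthetize, skin both flanks and keep every muscle whole. Then comes an unhurried hour in darkness in 50 µg/mL Calcium Green-1 AM, made in Ringer's from Pluronic/DMSO stock, followed by washing.

I anticipate reaching a little over 80% of local motor neurons, with scant sensory uptake and about 5% of dyed cells being something else. Support is slim and relies on Rhod-2 as a stand-in, so I'll try that dye in borrowed motor neuron GFP fish.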